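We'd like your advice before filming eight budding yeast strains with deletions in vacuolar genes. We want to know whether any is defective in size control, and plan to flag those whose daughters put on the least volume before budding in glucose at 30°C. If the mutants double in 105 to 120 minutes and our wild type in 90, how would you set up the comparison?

Make time your main score. Over doubling times of 86–124 minutes in different media, equally sized wild-type newborns take almost equally long, on average, to bud. Slower cells put on less volume meanwhile, so your plan could flag strains merely for growing slowly.

Time birth to budding in at least 100 daughters per strain. Within each birth-size bin, take the mutant median minus the wild-type median, then average across bins. Check volume gain the same way. Set aside strains with low gain alone, and follow up those combining it with shorter G1 as possible inhibitor losses.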